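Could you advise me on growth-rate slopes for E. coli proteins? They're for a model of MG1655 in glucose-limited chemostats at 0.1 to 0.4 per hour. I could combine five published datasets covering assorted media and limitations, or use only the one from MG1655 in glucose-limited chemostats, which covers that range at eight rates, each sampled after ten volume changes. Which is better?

Many would ask whether the cultures had settled, but ten volume changes is ample by the usual standard.

Relying on a single source can hide disagreement, as when following one proton in an NMR titration gives a binding order that another would reverse. Likewise, one study's slopes often differ in sign from another's, probably in part because the conditions differ. A general growth response therefore calls for separate fits, combined by inverse variance.

That trap involves making one environment speak for many, however, and your model concerns exactly the environment measured. A consensus would blend in responses to limitations that your cells never meet. Use the chemostat dataset, regress each protein's log copy fraction on dilution rate, and carry the slopes and standard errors into your model.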